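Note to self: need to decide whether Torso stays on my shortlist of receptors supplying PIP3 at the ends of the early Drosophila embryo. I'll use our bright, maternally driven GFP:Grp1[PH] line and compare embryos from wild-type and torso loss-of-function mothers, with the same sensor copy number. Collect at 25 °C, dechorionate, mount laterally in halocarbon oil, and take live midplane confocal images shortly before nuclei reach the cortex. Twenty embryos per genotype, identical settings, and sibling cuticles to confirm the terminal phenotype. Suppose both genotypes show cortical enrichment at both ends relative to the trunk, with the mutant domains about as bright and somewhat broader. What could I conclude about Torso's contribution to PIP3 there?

The mutant ends are about as bright as the wild-type ends, and their domains are somewhat wider. The easy reading is that Torso is dispensable for terminal PIP3 and can leave the shortlist. That depends on the polar fluorescence actually measuring a local excess of PIP3.

If Torso did supply PIP3 and I still obtained these images, what would have hidden it? Residual receptor activity is a weak explanation if sibling cuticles show the full terminal phenotype. Sensor dosage and settings are matched, and twenty embryos should expose a large difference. Another receptor might compensate, but that requires additional biology for which I have no evidence.

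A simpler explanation is that much of the enrichment would appear regardless of PIP3. In a midplane section, light reaching the tapered tips passes through less scattering material than light reaching the trunk cortex. Differences in yolk-free cytoplasm and membrane folding could also concentrate an abundant sensor at the ends, and Grp1 PH domains can bind Arf-family proteins. These contributions could persist in both genotypes and obscure a smaller Torso-dependent signal, especially this early. I consider that a real possibility, because geometry naturally affects both ends and nothing in the comparison measures it.

The broader domains do not rescue the interpretation. They could reflect altered cortical organisation or slight staging differences, so they do not establish that Torso restricts PIP3.

I would keep Torso on the shortlist and conclude only that polar enrichment of this reporter does not require it at this stage. My one check would be to repeat the comparison with a co-expressed red membrane marker insensitive to phosphoinositides, measuring the cortical sensor-to-marker ratio after subtracting local cytoplasmic signal. A polar excess that survives this correction and is undiminished in the mutants would justify demoting Torso as the main source. I am confident that the present images cannot exclude a contribution, but quite unsure whether Torso actually makes a large one.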